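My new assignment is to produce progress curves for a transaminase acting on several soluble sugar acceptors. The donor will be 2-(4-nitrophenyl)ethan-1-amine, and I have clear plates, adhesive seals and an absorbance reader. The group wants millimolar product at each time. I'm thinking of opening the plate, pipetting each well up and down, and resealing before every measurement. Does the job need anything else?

My curves would miss whatever red precipitate left on each old seal. I can make that deposit the measurement by shaking the plate upside down, which builds a transparent layer on the clear film. Its absorbance at 440 nm is nearly linear over 0.1–1.0 mM product, and fully converted pyruvate standards will give me the slope. A sample that gels could hold some color back, so I'll watch for thickening.

I'm dropping the pipetting step. I'll seal once, incubate inverted, and turn the plate upright only to read through that film.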